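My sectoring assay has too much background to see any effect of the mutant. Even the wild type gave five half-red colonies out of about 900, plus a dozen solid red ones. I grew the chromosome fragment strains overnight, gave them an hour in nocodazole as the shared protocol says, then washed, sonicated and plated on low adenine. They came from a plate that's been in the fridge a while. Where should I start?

Start with fresh cultures and a wild type plated without nocodazole. Five half-red colonies in 900 is about 0.6%, well above the usual few per ten thousand, but nocodazole itself causes missegregation during recovery, exactly when half sectors arise. The solid reds mostly lost the fragment before plating, which points to the old plate or an overnight without selection.

Restreak from the freezer onto medium selecting for the fragment, and grow three independent colonies per strain under selection. Give them a short spell in YPD to reach log phase, then split each between nocodazole and DMSO alone. If only the treated half is high, the drug is your background, so shorten the exposure or omit it if you want spontaneous loss. If both are high, try another isolate of the wild type.

Count colonies that are at least half red, excluding solid reds from both numerator and denominator. Five events are too few for a comparison, so aim for 5,000 to 10,000 colonies per condition, and more for untreated cells, at 200 to 300 per plate. A few days at 4°C after growth deepens the colour.

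If recovery from nocodazole is what you're testing, 0.6% may simply be your baseline, and larger counts could still reveal the mutant's effect.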